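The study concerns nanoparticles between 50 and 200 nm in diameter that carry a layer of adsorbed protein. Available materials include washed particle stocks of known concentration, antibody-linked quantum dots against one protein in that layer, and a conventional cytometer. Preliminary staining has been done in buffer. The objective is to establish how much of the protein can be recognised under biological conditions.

Labelling and measurement will take place in target-depleted 50% serum, with buffer as a parallel reference. Serum is expected to remove about 80–95% of the signal despite depletion and an intact coating, so buffer alone cannot answer the question. Evidence for that range is limited to a few proteins adsorbed on silica and polystyrene, and our paired measurements will show whether it applies.

Because lone particles scatter too weakly, suspensions will be concentrated until many-particle events stand clear of probe-only blanks. Concentration and acquisition settings will be locked once 5% of the buffer fluorescence is resolvable. Each probe series will be mixed for an hour at 37 °C and run unwashed. Hill curves fitted to blank-corrected means will supply the endpoint, the serum plateau divided by the buffer plateau.

Impaired access will be concluded only if three checks pass. Particles washed after serum exposure must stain fully in buffer. Particles stained and washed beforehand must stay bright in serum. Finally, the depleted serum must contain too little free target to compete.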